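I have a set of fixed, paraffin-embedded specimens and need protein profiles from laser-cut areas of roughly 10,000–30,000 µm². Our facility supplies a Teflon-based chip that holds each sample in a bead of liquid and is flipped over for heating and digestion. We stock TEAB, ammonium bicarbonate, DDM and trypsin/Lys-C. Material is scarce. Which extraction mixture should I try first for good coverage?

Begin with 25 mM TEAB alone, about 13 µL per sample, and leave the DDM on the shelf. It protects scarce protein from tube walls, but a bead suspended from Teflon probably needs little protection. In this format even small additions tend to reduce coverage, and larger ones reduce it further. A titration lacking a zero would therefore miss the likely winner. Findings vary between labs, so confirm this on expendable tissue: compare no DDM against 0.02%, with five or more matched areas per group, searched independently.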